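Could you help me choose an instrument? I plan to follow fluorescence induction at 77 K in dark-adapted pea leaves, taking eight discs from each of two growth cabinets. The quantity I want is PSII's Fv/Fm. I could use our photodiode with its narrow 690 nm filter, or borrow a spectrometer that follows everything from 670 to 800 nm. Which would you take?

You would be assigning one band of light to one component of a mixture, so I first asked what else shines there. A neighbour distorts such a reading when it supplies an appreciable part of the light and behaves differently from the target.

That does happen to people measuring PSI in frozen leaves. PSII's emission trails on beyond the PSI band, raising the apparent variable fluorescence and exaggerating spillover. They need to locate the Fv/Fm minimum, near 750 nm, and fit the remaining PSII share with the help of the Fm spectrum.

Your target, though, is PSII itself. At 77 K, leaf PSI emits mainly around 735 nm, and the light at 690 nm is essentially all PSII's. Take the photodiode, record Fo and Fm for each disc, and calculate (Fm − Fo)/Fm as usual.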